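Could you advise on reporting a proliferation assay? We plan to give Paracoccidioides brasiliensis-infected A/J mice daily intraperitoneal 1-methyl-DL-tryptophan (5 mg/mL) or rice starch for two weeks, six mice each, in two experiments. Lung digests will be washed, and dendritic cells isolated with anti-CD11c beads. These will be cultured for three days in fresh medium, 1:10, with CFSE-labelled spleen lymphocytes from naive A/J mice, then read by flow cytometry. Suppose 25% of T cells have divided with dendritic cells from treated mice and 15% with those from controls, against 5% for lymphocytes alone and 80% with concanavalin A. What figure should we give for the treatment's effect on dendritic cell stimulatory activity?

CFSE halves with each division, so the assay identifies T cells that have proliferated during culture. Lymphocytes alone give 5%, which is the background to subtract from both groups. The 80% with concanavalin A shows that the responders are healthy and that 25% is well below the assay's ceiling. It does not belong in the effect calculation.

One might wonder whether 1-methyl-tryptophan carried over from the mice could act directly in the culture, rather than through a change in the isolated cells. That would require a substantial amount to survive the preparation, since it is a weak inhibitor normally used in culture at hundreds of micromolar or more. Washing the digest, bead isolation and transfer into fresh medium should dilute this small, soluble molecule far below that range. The responder lymphocytes come from untreated mice and are the same for both groups, so the difference can reasonably be assigned to the CD11c-selected cells.

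After subtracting background, cells from treated mice give 20 percentage points of divided T cells and control cells give 10. The raw ratio of 25 to 15, about 1.7, includes division that occurs without any dendritic cells. Show the raw percentages, and calculate the uncertainty using mice, or independent pools, as replicates across the two experiments.

Report that treatment approximately doubled the stimulatory activity of lung CD11c-positive cells, measured as divided T cells above background: 20 versus 10 percentage points.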